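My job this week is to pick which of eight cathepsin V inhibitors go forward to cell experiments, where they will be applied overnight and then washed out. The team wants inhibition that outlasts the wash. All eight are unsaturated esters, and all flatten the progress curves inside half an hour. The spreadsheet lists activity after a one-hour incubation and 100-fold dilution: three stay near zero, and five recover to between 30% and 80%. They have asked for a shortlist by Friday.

The usual move would be to keep the three and drop the five as reversible, but that assumes an hour was enough for the chemistry to finish. Flat curves only tell me that the enzyme was inhibited. These mild warheads can spend hours in a dissociable complex before bonding permanently, so I could discard compounds that would do well after overnight dosing. Nor can I infer their timing from the three fast analogues.

Before ranking anything, I need recovery at two preincubation times.

1. I will check that enzyme and compounds survive overnight, then mix 100 nM enzyme with 500 nM of each ester for 1 hour and for 12 hours.
2. Each duration gets its own vehicle tube and known reversible and irreversible inhibitors. Comparing old enzyme with fresh would flatter every compound.
3. I will dilute 100-fold into substrate at about five times Km and fit curved traces to P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k. Here vᵢ is the starting rate, vₛ is the final rate and k is the recovery rate constant. My measure is R = vₛ/v(control), matched for age.
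4. Compounds with negligible R at both times go on the shortlist as irreversible on that timescale. Those whose R drops towards zero join them as provisional slow inactivators. Only those with substantial, stable R move down as reversible over 12 hours.
5. If R is still on its way down, I will plot ln R against preincubation time and use the slope, assuming first-order loss, to pick later points. Two points give only a rough guide.
6. A tight reversible binder could also give low R, so I will look for traces that bend upwards. I will also request native mass spectra after removing free inhibitor, to see whether the adducts withstand high collision energy.

Friday's table will give both recoveries with their preincubation times. I will note that any slow final step is inferred, and that other cathepsins in the cells would need their own measurements.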